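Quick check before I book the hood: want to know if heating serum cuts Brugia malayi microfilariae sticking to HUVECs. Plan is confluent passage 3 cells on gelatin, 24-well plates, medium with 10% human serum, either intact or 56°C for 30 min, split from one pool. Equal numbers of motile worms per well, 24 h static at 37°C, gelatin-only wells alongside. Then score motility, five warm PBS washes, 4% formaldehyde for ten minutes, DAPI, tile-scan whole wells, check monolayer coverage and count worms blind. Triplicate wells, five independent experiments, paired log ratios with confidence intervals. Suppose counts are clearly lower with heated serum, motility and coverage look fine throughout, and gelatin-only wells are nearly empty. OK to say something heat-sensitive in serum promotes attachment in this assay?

What gets counted here is a worm that survives five washes and shows up in the scan, so I am asking what else could lower that number in heated serum. Sick worms might hold on poorly, and a damaged monolayer might wash off with worms attached. You score motility before washing and check coverage afterwards, and both look fine, so neither explanation has much support.

Could intact serum simply glue worms to the coating or plastic, or make clumps that resist washing? That should also leave worms in the gelatin-only wells, which are nearly empty. Those wells likewise show that the washes remove worms that have merely settled. Scanning whole wells deals with worms collecting at the edges.

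DAPI will label endothelial nuclei too, but a microfilaria is a column of tiny, tightly packed nuclei roughly 200 micrometres long, which is hard to confuse with an oval HUVEC nucleus. The sheath could make staining uneven, yet to create your result it would have to hide whole worms selectively in the heated arm after identical fixation. That seems unlikely. If heating made no difference to attachment, I would expect similar counts from equal inputs and a single serum pool.

The remaining question is what heating changes. It inactivates complement, but it also alters other proteins, and the effect could fall on the worm, the endothelium or both. That would matter if you were naming complement or a receptor, but your wording does neither. Heating could conceivably create inhibitory aggregates, though loss of an activity is much the simpler reading of this mild treatment. Static culture limits extrapolation to blood vessels, which you have covered by confining the claim to this assay.

I would book the hood and go ahead as planned. With those results, I am fairly confident that the risk of an artefact is low, and it is reasonable to say that something heat-sensitive in serum promotes attachment in this assay.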